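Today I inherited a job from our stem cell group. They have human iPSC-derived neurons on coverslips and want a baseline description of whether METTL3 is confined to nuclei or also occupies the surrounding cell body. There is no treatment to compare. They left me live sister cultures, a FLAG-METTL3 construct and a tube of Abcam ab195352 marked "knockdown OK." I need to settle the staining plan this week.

My answer depends on seeing cytoplasmic protein, which ab195352 mostly fails to stain. I could call these neurons "nuclear only" and be wrong. That label vouches for specificity alone.

I'll order Proteintech 15073-1-AP for the coverslips and include depleted cells to judge background. The Abcam tube can go toward blotting fractions from sister cultures, where it sees both pools. I'll then compare cytoplasmic staining with those blots and with anti-FLAG staining of the construct. This antibody behavior is known from one group's work, so I need to confirm it in neurons.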